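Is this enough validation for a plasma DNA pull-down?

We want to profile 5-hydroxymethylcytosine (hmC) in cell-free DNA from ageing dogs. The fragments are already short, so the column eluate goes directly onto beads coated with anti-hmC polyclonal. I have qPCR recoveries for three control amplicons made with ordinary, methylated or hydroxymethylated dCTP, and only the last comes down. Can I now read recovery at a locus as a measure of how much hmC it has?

Your recoveries come from antibody meeting fragments that are mostly still double-stranded. At a CpG, hmC can therefore sit across from C, methylcytosine (mC) or another hmC. A polyclonal may bind hmC/mC and hmC/hmC well while nearly ignoring hmC/C, even at high concentration. Two loci with equal hmC could then give very different recoveries.

Your amplicons contain neither mixed pairing. The negative methylated control is no reassurance either, since mC can promote recognition of an opposing hmC without attracting antibody on its own.

Here is the missing validation.

1. Design five duplexes with the same sequence and a single CpG, carrying C/C, mC/mC, hmC/C, hmC/mC or hmC/hmC.
2. Label one strand and anneal it with an excess of its unlabelled partner. Otherwise, residual labelled single strands may bind and pass for duplex.
3. Include single-stranded hmC DNA to show that the antibody is active. Some monoclonals bind this but fail on duplexes, so switching to one is no guaranteed cure.
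4. Combine about 0.75 nM probe, a few micromolar nonspecific competitor duplex, and polyclonal at 1:100 and 1:200. Leave overnight at 4°C.
5. Separate on a cold native gel and calculate fraction bound as shifted/(shifted + free). Repeat across a range of antibody concentrations.
6. Compare hmC/mC with hmC/C. This is the decisive pair. Unequal binding, with negligible binding to mC/mC, means that the opposite strand matters.

The evidence for this preference is narrow, covering one polyclonal and short synthetic DNA, and the mechanism is unknown. Use your own lot and a sequence resembling your targets.

For your ageing profiles, the most useful step is to denature the eluate fully before it touches the beads, with an IgG precipitation in parallel. You give up knowing what each hmC was paired with, but that pairing no longer decides whether you recover it.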